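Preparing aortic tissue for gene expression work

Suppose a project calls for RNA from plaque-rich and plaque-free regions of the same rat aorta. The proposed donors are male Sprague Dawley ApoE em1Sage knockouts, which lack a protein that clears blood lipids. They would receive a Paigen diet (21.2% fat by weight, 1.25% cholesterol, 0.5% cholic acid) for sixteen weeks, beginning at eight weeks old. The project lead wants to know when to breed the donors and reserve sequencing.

Settle the diet before doing either. Young males of this line die suddenly within about two weeks on this recipe, so simply counting forward to harvest risks leaving no donors. Experience is mixed across laboratories, which is why these steps check our own animals.

1. Confirm how much disease is needed. Normal diet, with 10% of calories from fat and no cholesterol or cholic acid, avoids the deaths and requires no pilot. By six months of age it gives mild aortic root lesions but no obvious plaque along the aorta. Projects needing plaque-rich tissue should continue below.

2. Search our survival records for the same line, sex, age, diet and study length. If survival was good, proceed with monitoring. If there were diet-related deaths, change diets. Wild-type records do not count, because wild-type males tolerate four months of this feed.

3. If nothing matches, feed three or four knockouts the chosen diet for at least four weeks. This extends past the period of early deaths while exposing few animals. Keep matched rats on normal diet to help distinguish a feed effect from a colony problem.

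4. Assess breathing and activity twice daily under approved humane endpoints. This catches visible distress, although a rat can die without showing any.

5. At any death or distress, stop the diet and euthanize animals that reach endpoints. Necropsy casualties promptly, before the tissues deteriorate. Include the lungs, which are filled with fluid in knockouts that die on this feed.

6. If the diet fails, redesign around normal feed or try a milder recipe. The first candidates are a 15% fat Paigen diet or a Western diet without cholic acid. Neither is a proven fix, so take it through the same check.

7. Once a diet passes, breed the donors and reserve sequencing. Include normal-diet controls for every genotype, and monitor through to harvest to catch the rarer or later deaths that a small pilot misses.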